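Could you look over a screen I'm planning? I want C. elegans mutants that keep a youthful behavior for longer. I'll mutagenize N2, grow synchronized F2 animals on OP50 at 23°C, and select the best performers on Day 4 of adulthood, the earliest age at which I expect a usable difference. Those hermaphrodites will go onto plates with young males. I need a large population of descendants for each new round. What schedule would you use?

Expose a pilot batch to 25 µM FUdR from 48 to 72 hours after egg preparation, then wash it onto seeded plates without drug. By Day 4 your hermaphrodites will be short of sperm. Males help, but you get more progeny when this temporary treatment precedes the mating, even though FUdR's everyday job is to block hatching. Nobody has pinned down why.

Keep an untreated batch alongside, moving it whenever you move the other and feeding both generously. Six days after egg preparation, which is Day 4, put hermaphrodites from each batch on individual plates with Day 1 wild-type males. Count the viable offspring and look them over, since any effect on their health remains an open question.

In the screen proper, pool your selected animals for mating and select again among their F2 descendants, continuing for a few rounds.

Let the pilot counts settle the schedule. If untreated mothers supply enough young, or match the treated ones, use males alone. If you need more and the treated mothers are clearly ahead, pulse in every round.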